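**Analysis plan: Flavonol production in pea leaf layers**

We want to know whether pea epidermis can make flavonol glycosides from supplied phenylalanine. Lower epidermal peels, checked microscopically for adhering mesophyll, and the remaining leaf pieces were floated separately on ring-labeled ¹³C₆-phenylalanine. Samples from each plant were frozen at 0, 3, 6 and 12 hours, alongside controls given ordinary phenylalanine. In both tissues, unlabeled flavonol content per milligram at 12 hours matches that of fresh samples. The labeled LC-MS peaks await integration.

Incubating separated tissues misleads when a tissue loses its metabolites after isolation, as lupin epidermis does with its alkaloids. That calls for feeding an intact leaf and dissecting at harvest. Here both tissues kept their existing flavonols through the full incubation, so we will analyze the separate incubations as designed.

1. We will identify each flavonol glycoside by retention time, accurate mass and fragmentation, using standards where available.
2. We will integrate the unlabeled peak and the peak about 6.020 mass units heavier, which represents one incorporated labeled ring. For glycosides bearing an acyl group derived from phenylalanine, we will use fragments to confirm that the label is in the flavonol itself.
3. We will subtract background at the labeled mass using the ordinary phenylalanine controls, and check that the time-zero samples are blank.
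4. We will divide peak areas by the internal standard response and tissue mass.
5. We will report labeled product abundance and percent labeling, calculated as 100 × labeled / (labeled + unlabeled). Both are needed because a large existing pool lowers the percentage even when synthesis is brisk.
6. We will measure labeled phenylalanine in the rinsed tissues, since unequal uptake could contribute to a difference in incorporation.
7. We will plot labeled product against time and estimate slopes over the approximately linear interval. The plant will be the unit of replication, and tissue differences will be paired within plants and reported with confidence intervals.

A sustained rise above background in the peels will show that lower epidermis can make these compounds from phenylalanine, because no other tissue was present to supply them. The remaining leaf pieces still carry upper epidermis, so their incorporation will not be attributed to mesophyll alone. All rates will be reported as applying to these incubation conditions.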